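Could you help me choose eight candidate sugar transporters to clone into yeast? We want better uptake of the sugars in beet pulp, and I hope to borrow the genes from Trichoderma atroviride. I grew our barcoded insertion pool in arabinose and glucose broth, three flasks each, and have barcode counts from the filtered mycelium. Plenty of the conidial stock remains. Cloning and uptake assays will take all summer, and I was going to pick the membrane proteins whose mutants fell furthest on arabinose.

Secure the ranking before you clone. Plot each flask's gene scores against the others, because broth-grown mycelium can yield correlations near 0.1, leaving your shortlist partly to luck. Expect something like 0.6 from newly made conidia on agar. That estimate has a slim basis, so verify it with a pilot that also checks known arabinose mutants.

Revive your stock on supplemented rich agar and reserve some fresh conidia as the baseline. Spread the others on replicate minimal plates with 1% arabinose or 1% glucose. After roughly 84 hours at 28 °C, wash off the new conidia, mix each replicate thoroughly, and sequence.

For each gene, average log2(harvest frequency / baseline frequency) over its barcodes, then repeat with glucose as the baseline. Keep genes below −1.5, with fitness over standard error below −3, in both comparisons. The glucose plates stop you from cloning membrane proteins that are merely needed to make spores.

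Choose transporters supported by several insertions or by your flasks as well, and confirm their individual mutants before committing the summer.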